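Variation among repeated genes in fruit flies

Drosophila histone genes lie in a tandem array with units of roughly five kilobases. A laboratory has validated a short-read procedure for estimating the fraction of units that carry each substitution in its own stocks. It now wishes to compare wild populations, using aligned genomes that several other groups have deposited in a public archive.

Archived alignments should be returned to reads. Download the raw data, or convert whole BAMs to paired FASTQ after grouping by name. Map these against the full genome with the laboratory's validated aligner, version, options, and reference, and extract the array afterward.

Simply realigning each depositor's array reads to one unit is insufficient, because the earlier mapping determined which reads were included. Pipeline differences can then resemble population differences, even with nominally equivalent aligners. The size of this effect in flies is uncertain. Reuse a depositor's alignments only when headers confirm an identical pipeline or a subset analyzed both ways gives matching calls.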